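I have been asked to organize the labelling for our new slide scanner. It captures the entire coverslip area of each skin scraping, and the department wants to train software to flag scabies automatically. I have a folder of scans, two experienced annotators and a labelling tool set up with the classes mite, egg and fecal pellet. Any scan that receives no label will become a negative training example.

A scraping can contain severed mite parts or hatched shells without one whole mite or egg. Imaging every field doesn't change that, since the breakage happens before the slide reaches the scanner. With our present classes, I would be teaching the software that real evidence is background.

I need five classes. "Mite" will require mouthparts and most of the body together, and "egg" will require a complete shell. "Mite fragment" will take loose legs, pieces bearing mouthparts and body pieces, even those showing just a bristle or a few spines. "Shell fragment" will take V-shaped split shells, boat-shaped halves, slivers and scraps. "Pellet" will apply only to piles, with both annotators agreeing if nothing else is present.

I'll give the annotators reference pictures first and check that the scans resolve as much as the eyepiece does at 100×. Slivers and scraps mimic artefacts, so each gets a second opinion.

Before training, I'll compute the share of scans positive under five classes and subtract the share positive under three. Then I'll repeat that without the scans supported only by slivers or scraps, to see how much of the gain is doubtful.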